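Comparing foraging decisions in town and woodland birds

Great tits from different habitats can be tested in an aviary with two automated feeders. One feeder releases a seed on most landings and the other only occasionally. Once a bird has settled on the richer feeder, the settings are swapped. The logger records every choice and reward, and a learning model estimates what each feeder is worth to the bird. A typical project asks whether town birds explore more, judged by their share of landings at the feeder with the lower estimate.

That share has two sources. Soon after the swap, the familiar feeder becomes the lower-valued one, and a bird returning from habit is scored exactly like a bird exploring. A population with stronger habits can thus score higher while exploring no more. Restricting the analysis to landings after the estimates cross keeps the problem, because habit can survive dozens of further choices. Proceed as follows.

1. Define each bird's old favourite from its choices before the swap. Extract both values, Q, as they stood before each landing.

2. Calculate the lower-value choice rate before the swap, once performance has levelled off. Habit and value then point the same way, so departures measure exploration more cleanly.

3. After the swap, calculate the proportion of old-feeder choices when Q(old) < Q(new), and of new-feeder choices when Q(new) < Q(old). Report both denominators. The former blends habit and exploration. The latter opposes habit, but rests on few landings and can reflect fast relearning.

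4. Compare the phases. Generally more random birds should score higher in both. An excess only at the old feeder after the swap, especially in unrewarded runs, suggests habit or slow relearning.

5. Give each feeder a choice trace, initially zero. After every landing, apply H ← H + η(c − H), where c is 1 for the chosen feeder and 0 for the other. Fit P(old) = logistic(βΔQ + κΔH) to the entire record, subtracting new from old. Estimate η so that slow habits can be captured. Lower β means more randomness, and higher κ means stronger habit.

6. Cross-validate hierarchical models in which habitat affects β, κ or learning rates.

7. These steps are not a validated correction, so test them. On your own feeder schedule, simulate populations differing only in habit, then only in randomness, and repeat the full analysis. If the cases are indistinguishable, report a "lower-value choice rate" with both interpretations.

In future experiments, a third feeder would allow choices that are neither best nor habitual. Habit here means a reversible bias, and showing insensitivity to the reward would require a devaluation test.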